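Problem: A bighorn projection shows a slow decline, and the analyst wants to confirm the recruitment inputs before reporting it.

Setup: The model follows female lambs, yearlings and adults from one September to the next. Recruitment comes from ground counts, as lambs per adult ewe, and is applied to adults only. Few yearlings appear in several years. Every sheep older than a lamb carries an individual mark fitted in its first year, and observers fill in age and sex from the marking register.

Keep lambs per adult ewe, and continue applying it to adults alone. Scarce yearlings would be a warning in a survey that judged age from horns and body size, because young animals of both sexes then get entered as ewes and depress the ratio. The remedy in that case is to divide by ewes plus all yearlings and apply the result to adult females plus twice the yearling females. Here the register determines each animal's class, so the missing yearlings cannot be hiding in the ewe column.

Finish with the routine checks. Confirm that the ratio, R, is multiplied by 0.5 to leave only female lambs, and that it comes from the September at the end of the time step. The top row should hold zero for lambs, 0.5 × R × yearling survival for yearlings, and 0.5 × R × adult survival for adults. Ask also whether lambs could have been overlooked, since known ages do not protect against that. If those checks pass and the survival estimates are sound, report the decline with its uncertainty.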